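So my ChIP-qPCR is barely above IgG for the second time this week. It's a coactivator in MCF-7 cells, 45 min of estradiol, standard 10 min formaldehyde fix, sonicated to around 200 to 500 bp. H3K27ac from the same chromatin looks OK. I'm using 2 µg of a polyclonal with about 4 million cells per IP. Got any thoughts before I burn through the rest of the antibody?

I'd change the fixation first. Coactivators bind DNA through other proteins, so formaldehyde alone often captures them poorly, while histone marks work regardless. Wash the cells in PBS, fix with fresh 2 mM DSG for 30 to 45 minutes at room temperature, then with 1% formaldehyde for 10 minutes. Recheck shearing, as it may take longer.

Before using more antibody, check these:

- The estradiol response may be weak, which H3K27ac won't reveal. Run ERα ChIP on leftover chromatin at the TFF1 and GREB1 binding sites, plus a negative region. If induction over vehicle is poor, use fresh estradiol after three days in phenol red-free medium with stripped serum.

- The antibody may not recognize fixed protein. Do one small IP from double-fixed chromatin, reverse the crosslinks, and blot input, unbound and eluate. If nothing comes down, switch to a ChIP-validated antibody or a tagged coactivator.

- Four million cells is low for a cofactor. Use 10 to 20 million per IP, keeping 2 µg unless the blot shows plenty left unbound.

Then run just vehicle and estradiol on the double-fixed chromatin, with ERα and IgG alongside. If ERα and the IP both work but enrichment stays flat, try 15, 30 and 60 minutes, since recruitment can be transient. Freezing fixed pellets at those times now saves another hormone deprivation.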